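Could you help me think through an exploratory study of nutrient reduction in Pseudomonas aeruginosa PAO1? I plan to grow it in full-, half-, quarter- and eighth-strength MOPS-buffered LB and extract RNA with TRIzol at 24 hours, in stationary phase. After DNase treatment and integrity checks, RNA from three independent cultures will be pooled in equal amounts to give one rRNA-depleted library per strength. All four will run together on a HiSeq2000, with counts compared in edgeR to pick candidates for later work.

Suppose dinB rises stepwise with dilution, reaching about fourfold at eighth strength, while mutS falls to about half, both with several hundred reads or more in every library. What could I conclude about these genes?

You could conclude that both are good candidates for follow-up: in 24-hour cultures, relative dinB transcript abundance rises as the medium is diluted, while mutS falls. The dinB result is stronger because it is larger and graded across four strengths.

Could pooling or sequencing bias have produced this? Equal RNA pooling approximately averages the three cultures, and gene-specific effects of length or GC content largely cancel when the same gene is compared across identically prepared libraries run together. Several hundred reads gives counting noise of roughly 5% per library, well below either change. An unusual culture could shift one pool, but would hardly create a stepwise series, and a normalisation error would move both genes in the same direction.

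Pooling does hide variation between cultures, so report normalised fold changes and use edgeR with an assumed dispersion for ranking, without claiming significance. The pattern fits more error-prone polymerase IV and less mismatch repair under nutrient reduction. Take both genes forward to RT-qPCR on individual cultures, then mutation-rate assays if you pursue that hypothesis.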